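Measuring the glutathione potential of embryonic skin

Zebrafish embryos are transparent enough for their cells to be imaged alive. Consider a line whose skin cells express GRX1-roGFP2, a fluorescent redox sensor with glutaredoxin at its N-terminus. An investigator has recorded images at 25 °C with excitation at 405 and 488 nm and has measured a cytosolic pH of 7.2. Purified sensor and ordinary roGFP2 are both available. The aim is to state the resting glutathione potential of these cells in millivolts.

The result depends directly on the sensor's midpoint, which must belong to the exact construct. It seems reasonable to borrow −280 mV from free roGFP2, since a catalyst does not move an equilibrium. An attached domain, however, also alters the protein that carries the disulfide. N-terminal GRX1 can lower a roGFP midpoint by roughly 5–13 mV, and GRX1-roGFP2 lies near −290 mV. This value rests on limited evidence and the mechanism is unproven, so titration is preferable to assumption.

First, confirm that the midpoint is within about 30 mV of the expected potential. GRX1-roGFP2 suits normal cytosol.

Second, equilibrate the free and fused proteins side by side for 2–3 hours in degassed pH 7.0 buffer containing graded mixtures of oxidized and reduced DTT. At 25 °C, each mixture has a potential in millivolts of −323 + 12.85 ln([oxidized]/[reduced]).

Third, convert each background-corrected 405/488 ratio, R, into the degree of oxidation:

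OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]

Here Rox and Rred are the ratios after H₂O₂ and DTT treatment, and k is the oxidized intensity divided by the reduced intensity at 488 nm. Measure all three separately for purified protein and embryos.

Fourth, fit each midpoint, E°′, using E = E°′ + 12.85 ln[OxD/(1 − OxD)]. Expect the fusion's curve at more negative potentials, and accept a reproducible gap as real. If titration is impossible, use −290 mV.

Fifth, insert the embryonic OxD into that equation and subtract 59.16 × (pH − 7). An OxD of 0.25 at pH 7.2 would give −316 mV. The borrowed midpoint would give −306 mV, about 10 mV too oxidizing.

Finally, report the midpoint and pH used. Estimates are unreliable outside roughly 10–90% oxidation, so check readings near those limits with a second sensor of overlapping range, using its own midpoint.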